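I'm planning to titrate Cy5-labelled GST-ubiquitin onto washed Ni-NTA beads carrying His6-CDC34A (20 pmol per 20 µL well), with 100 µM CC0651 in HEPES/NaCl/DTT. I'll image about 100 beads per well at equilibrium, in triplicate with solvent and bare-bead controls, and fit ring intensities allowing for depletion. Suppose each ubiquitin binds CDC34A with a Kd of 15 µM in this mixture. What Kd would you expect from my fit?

Let me think about whether putting the enzyme on beads changes anything. For a monovalent ligand at equilibrium it shouldn't much, since clustering independent sites leaves their affinity alone, and you are accounting for depletion. But GST is a dimer, so each ligand carries two ubiquitins. Once one binds, the other can reach a neighbouring CDC34A.

Are the neighbours close enough? Your 20 pmol is 1 µM across the well, but it is confined to a small bead volume, mostly near the bead surfaces. Local concentrations could plausibly be hundreds of micromolar, well above 15 µM, so bridging should be common. Both arms must then let go for the dimer to leave. Neither your controls nor the depletion correction removes that avidity. Monomeric Cy5-ubiquitin would give you the intrinsic value, and lowering the enzyme loading per bead should weaken the dimer's apparent binding.

So I expect an apparent Kd well below 15 µM, very roughly a few micromolar down to submicromolar, with the exact value set by enzyme density on the beads.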